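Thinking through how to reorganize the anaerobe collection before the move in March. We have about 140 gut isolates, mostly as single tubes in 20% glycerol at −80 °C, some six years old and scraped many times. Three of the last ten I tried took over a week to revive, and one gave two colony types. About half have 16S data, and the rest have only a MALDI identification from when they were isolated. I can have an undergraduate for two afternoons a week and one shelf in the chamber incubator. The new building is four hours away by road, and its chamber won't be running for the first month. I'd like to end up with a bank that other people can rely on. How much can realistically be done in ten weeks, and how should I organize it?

Ten weeks should give you roughly 60 to 80 verified strains, so prioritize irreplaceable, heavily used and struggling isolates, and move the rest untouched.

- Use week 1 for inventory, permanent IDs and training.
- In weeks 2 to 7, start 12 to 15 weekly on prereduced rich agar, slow growers first. Restreak twice, keeping different colony types separately, and sequence full-length 16S from the culture you freeze.
- Make two master and three working vials in reduced 20% glycerol, recording medium and revival time. Keep the originals.
- Reserve weeks 8 to 10 for stragglers and test revivals.

Move duplicate sets separately on dry ice, once the destination freezer is cold. Leave another set with a nearby anaerobe lab, which also covers urgent revivals. Frozen stocks won't mind the month without a chamber.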